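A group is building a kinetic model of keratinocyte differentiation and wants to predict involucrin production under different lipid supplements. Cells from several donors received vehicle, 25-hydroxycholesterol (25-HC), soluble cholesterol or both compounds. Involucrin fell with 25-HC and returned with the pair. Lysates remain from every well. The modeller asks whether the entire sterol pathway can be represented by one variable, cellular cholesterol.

Nobody has measured the state of the pathway in the wells that received both compounds, and the simplification depends on it.

Write involucrin output as P = f(C, I), where C is cholesterol and I represents intermediates. Let E be expression of SREBP-2 targets. By lowering E, 25-HC may lower both C and I.

Add-back isolates C only if it raises C while I stays low. Textbook feedback suggests that it should, since cholesterol ordinarily represses E. However, soluble cholesterol given with 25-HC can restore E. Then I may recover as well, and a model using only C predicts the same rescue as one using only I. This behaviour is unexplained and cannot be assumed for keratinocytes, so E must be observed.

First, assay LDLR, HMGCS1, FDFT1 and DHCR7 by qPCR in all four conditions. For each gene and donor, calculate:

ΔCt = target Ct − reference Ct

R = 2^(−ΔCt) in the treatment / 2^(−ΔCt) in vehicle

Second, inspect R for the pair. If it stays near the low value for 25-HC alone, bypass is probable and one variable is a defensible start. If it climbs towards 1, the data cannot separate supply, renewed synthesis and neutralisation of 25-HC. In that case, I must stay in the model.

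Third, perturb the pathway independently by titrating atorvastatin around 5 µM, with and without 250 µM mevalonate. Suppression that mevalonate relieves supports a requirement for pathway activity.

Fourth, subdivide I. Test whether prenyltransferase inhibitors reproduce the statin effect and whether farnesyl pyrophosphate, geranylgeranyl pyrophosphate or calcitriol relieves it.

Fifth, measure C directly before fitting a depletion term, remembering that totals conceal individual membrane pools.

Do not enter R as a synthesis rate. Any flux term remains hypothetical until isotope tracing supports it.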